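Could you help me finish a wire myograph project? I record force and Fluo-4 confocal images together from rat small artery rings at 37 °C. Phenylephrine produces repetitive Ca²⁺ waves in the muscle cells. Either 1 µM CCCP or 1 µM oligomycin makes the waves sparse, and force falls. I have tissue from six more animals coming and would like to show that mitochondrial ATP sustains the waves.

Use those animals to find out whether the drugs share a mechanism. Oligomycin can generate reactive oxygen species (ROS) that dampen IP₃ receptor-dependent waves, whereas CCCP may act through mitochondrial depolarization. More repeats of your present design cannot separate these effects from ATP loss.

1. Assign each animal's rings to vehicle, oligomycin (20 minutes) or CCCP, each with or without 10 µM MitoTEMPO, an antioxidant targeted to mitochondria. This comparison matters most.
2. Record every ring before and after treatment. Express inhibition of wave frequency and amplitude as 1 − after/before, and compare antioxidant with no antioxidant, paired by animal.
3. Image total ROS and superoxide in parallel rings, using pyocyanin and N-acetylcysteine as positive and negative controls.
4. Use TMRE to verify that only CCCP depolarizes mitochondria.

Selective protection against oligomycin means that its effect is at least partly oxidative. If waves stay suppressed although ROS are controlled, measure ATP.

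Support for this mechanism is limited and inconsistent across labs. ATP may matter more in warm, contracting rings, so let your own rescue data decide.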